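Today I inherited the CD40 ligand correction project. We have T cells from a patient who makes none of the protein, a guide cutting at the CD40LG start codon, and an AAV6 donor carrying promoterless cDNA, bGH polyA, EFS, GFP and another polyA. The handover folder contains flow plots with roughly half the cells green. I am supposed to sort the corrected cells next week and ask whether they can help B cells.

What does green actually tell me? EFS makes GFP independently, so I only know that the donor is there. A promoter that close might shut down the native one, polyA notwithstanding, and I could sort a beautifully green population with no CD40L. This failure is thinly documented and its mechanism is untested, so I need my own check.

I will activate edited, unedited, donor-only and healthy cells, then stain for CD40L. After subtracting background, I will divide the CD40L-positive fraction by the GFP-positive fraction. I want a value near one and brightness like that of healthy cells.

If it falls well short, I will measure integration by ddPCR with one primer beyond the arm. Plenty of correct insertions would mean that the donor needs replacing. I would remove EFS and the first polyA, drop the cDNA's stop codon, and continue through P2A, GFP, WPRE and polyA. Green would then depend on translation of the cDNA. I would repeat the stain after activation, then test B cell help with both bulk and sorted cells.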